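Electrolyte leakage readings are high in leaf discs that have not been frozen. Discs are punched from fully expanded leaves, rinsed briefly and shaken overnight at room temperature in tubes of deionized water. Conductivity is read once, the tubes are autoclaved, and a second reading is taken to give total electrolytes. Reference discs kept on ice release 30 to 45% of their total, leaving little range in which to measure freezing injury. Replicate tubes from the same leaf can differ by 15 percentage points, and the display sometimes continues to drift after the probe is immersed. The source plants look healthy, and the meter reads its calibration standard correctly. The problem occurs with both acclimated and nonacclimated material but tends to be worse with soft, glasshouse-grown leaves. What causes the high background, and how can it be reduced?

The likeliest cause is wounding during punching. A brief rinse leaves the contents of cut and crushed cells to be counted as leakage, and soft leaves bruise most. Use a new, sharp 8 to 10 mm punch on a rubber mat, avoid major veins, and move discs with a brush. Wash them for 30 to 60 minutes in cold deionized water with two changes, always before freezing. Pool five discs per tube to reduce scatter.

Next is the overnight soak, during which warm, submerged tissue can become short of oxygen and deteriorate. Shake gently for two to four hours instead, or overnight at 4 °C.

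The drift probably reflects temperature differences, bubbles or a very dilute sample. Bring all tubes to the same temperature, use just enough water to cover the electrodes, and subtract water blanks from both readings. Shake for an hour after autoclaving, since an incomplete total inflates the percentage.

To separate the causes, compare briefly rinsed and thoroughly washed unfrozen discs at 15 minutes, two hours, four hours and overnight. High early leakage that washing removes indicates wounding, while a late rise implicates the soak. Aim for a background below about 10 to 15%.

If soft leaves still leak heavily, use larger razor-cut pieces or small intact leaves, or assess injury by chlorophyll fluorescence (Fv/Fm).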